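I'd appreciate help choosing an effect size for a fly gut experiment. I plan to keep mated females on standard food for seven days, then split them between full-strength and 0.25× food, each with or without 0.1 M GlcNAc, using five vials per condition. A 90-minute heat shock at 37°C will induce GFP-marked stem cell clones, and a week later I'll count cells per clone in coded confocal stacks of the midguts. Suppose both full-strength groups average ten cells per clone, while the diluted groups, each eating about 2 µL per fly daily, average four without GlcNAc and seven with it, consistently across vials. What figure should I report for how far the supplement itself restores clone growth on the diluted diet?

Let's start with what we are counting. Cells per clone reflects how many marked cells a stem cell lineage produced and retained over a week. Anything that improves nutrition could raise that number, so we should ask whether GlcNAc simply makes flies eat more of the diluted food.

If the supplement did nothing itself, getting from four cells to seven, halfway to the result on food four times as rich, would presumably take a large rise in intake, very roughly a doubling. But both diluted groups eat about 2 µL daily, so they receive the same amount of the base diet. A small difference hidden in that measurement could hardly supply three extra cells, and we would expect both groups to sit near four. GlcNAc does bring its own carbon and nitrogen, about 44 µg of compound per day, but that is part of the supplement's effect. It would matter only if we claimed a specific hexosamine pathway mechanism.

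Could something else enlarge the clones? Neighbouring clones might merge, or the supplement might irritate the gut and provoke regeneration. Either would have to add 75% to clone size on diluted food while adding nothing on full food. All groups get the same heat shock, and the full-strength groups both average ten, so we have no sign of extra labelling or general injury. Neither is a likely explanation.

We can therefore report that GlcNAc restores about 50% of the clone growth lost on the diluted diet, calculated as (7 − 4)/(10 − 4). Alongside that, give the absolute gain of three cells per clone, a 1.75-fold increase, with a confidence interval based on vials. Supplemented clones reach 70% of the full-diet size, but the fraction of the deficit rescued is 50%, and it needs no correction for food intake.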